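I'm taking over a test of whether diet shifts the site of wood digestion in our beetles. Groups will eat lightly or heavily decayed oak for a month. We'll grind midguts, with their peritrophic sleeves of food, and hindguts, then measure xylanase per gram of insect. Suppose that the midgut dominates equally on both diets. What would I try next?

Before trying more extreme diets, I notice that my sample is thicker than the layer I care about. Whatever borders that layer gets included, and can make different states look alike. A membrane tension probe does something similar at a cell's underside: advancing and retreating edges both show a high-reading rim, probably because the image includes free membrane curling up from the glass.

My rim could be the midgut wall. It can hold most of a beetle's midgut xylanase, probably with no access to the particles. If that pool ignores diet, it would keep the midgut on top and dilute a real change around the food. Normalising to protein instead wouldn't remove it. I can't say that diet has an effect, but I could be discarding one.

Next, then, I would assay contents and wall as separate samples on both diets. Each segment gets its own dish and 100 µL of cold, pH-matched buffer. I'll slit wall and sleeve, flush out fluid and wood without scraping, and disrupt the fractions in different tubes. Counting both soluble and detergent-extracted activity, I'll compare the midgut lumen with the summed hindgut lumen in each replicate. A real shift should appear in that ratio.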